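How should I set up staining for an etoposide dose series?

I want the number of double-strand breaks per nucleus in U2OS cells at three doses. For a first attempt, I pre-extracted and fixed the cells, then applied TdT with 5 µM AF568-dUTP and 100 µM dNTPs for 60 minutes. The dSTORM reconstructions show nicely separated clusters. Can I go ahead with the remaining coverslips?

Switch to 50 µM AF568-dUTP with just 10 µM total dNTPs, and incubate for about 12 hours at 37 °C, humidified and protected from light. TdT apparently incorporates the bulky analogue slowly, so your short, dNTP-heavy reaction probably gives some ends tails without any fluorophore. Your clusters can look excellent while other breaks go uncounted. Nobody has established how many are lost, so try several times and dNTP levels at one etoposide dose. Use conditions where counts above background plateau and a coverslip lacking TdT remains nearly blank.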